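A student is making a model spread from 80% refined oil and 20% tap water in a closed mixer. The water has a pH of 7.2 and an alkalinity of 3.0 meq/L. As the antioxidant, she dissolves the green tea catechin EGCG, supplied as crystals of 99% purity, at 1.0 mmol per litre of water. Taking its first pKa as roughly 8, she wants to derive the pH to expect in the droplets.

Calculate the pH from the catechin and the water's bicarbonate in the ordinary way. Such a calculation can miss by two units with a commercial blend, whose undeclared bulk may include acid. These crystals are 99% EGCG, so the named compound is effectively all that she adds.

The starting pH reflects the ratio of bicarbonate to dissolved carbon dioxide:

pH = 6.35 + log(bicarbonate / carbon dioxide).

With 3.0 mmol/L of bicarbonate at pH 7.2, the carbon dioxide must be about 0.42 mmol/L. Each proton released by EGCG converts one bicarbonate ion into carbon dioxide. If x mmol/L is released, and we neglect carbon dioxide passing into the oil or headspace, then

pH = 6.35 + log[(3.0 − x) / (0.42 + x)].

The catechin's own equilibrium requires that

x = 1.0 / [1 + 10^(8 − pH)].

Both equations hold when x is about 0.11 and the pH is about 7.1. She should expect nearly neutral droplets, allowing a few tenths for carbon dioxide loss and the approximate pKa, and go ahead with the batch.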